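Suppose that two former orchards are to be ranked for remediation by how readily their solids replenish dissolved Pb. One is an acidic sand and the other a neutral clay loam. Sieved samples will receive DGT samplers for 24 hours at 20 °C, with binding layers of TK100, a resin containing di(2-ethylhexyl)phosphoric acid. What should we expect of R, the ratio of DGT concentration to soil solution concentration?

Begin with how the sampler holds its catch. An acidic binder takes up cations by exchange, so it puts something into the sample while taking something out. If what it adds can loosen the analyte from nearby solids, the device creates part of the supply that it records, and its influence should be greatest where the sample resists change least.

Here the addition is protons, and the store is sorbed Pb. Both orchards are likely to read high, the sand more so. It could therefore head the remediation list partly because it is poorly buffered.

In soil, TK100 gives Pb concentrations and R values about three to ten times those from Chelex, with the largest excess in weakly buffered soil. Acidification at the sampler face is the probable cause, though it has not been measured there. Rank the orchards with Chelex samplers, and read an R near 0.2 as limited resupply. Do not divide TK100 results by a common factor, because the excess differs between soils and may change their order. Keep TK100 for any Sr or isotope ratio measurements, and deploy it beside Chelex under identical conditions.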